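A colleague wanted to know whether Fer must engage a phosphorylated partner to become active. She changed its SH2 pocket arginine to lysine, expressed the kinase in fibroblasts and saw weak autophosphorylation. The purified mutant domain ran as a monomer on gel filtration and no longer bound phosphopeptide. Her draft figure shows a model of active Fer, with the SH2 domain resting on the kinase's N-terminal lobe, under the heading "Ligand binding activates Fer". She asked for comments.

The heading goes beyond the evidence. Her substitution could have altered the face that rests on the kinase, lowering activity whether or not a partner is available. A domain with that defect could still run as a tidy monomer.

The most useful addition is an NMR comparison with no peptide present. She should list the contact residues from her model, prepare both SH2 variants with ¹⁵N, and collect ¹H-¹⁵N HSQC spectra at matched pH, salt, temperature and concentration. With the backbone assigned, she can calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] for each residue. She should then colour the model wherever a peak disappears or shifts about two standard deviations above the background of nearly stationary peaks.

If only the pocket is coloured, her interpretation gains support. If the contact is coloured too, she should write that activity needs an intact pocket, which appears coupled to the interface, and screen other substitutions. Such shifts would not prove a damaged contact, since amide signals also respond to nearby charges.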